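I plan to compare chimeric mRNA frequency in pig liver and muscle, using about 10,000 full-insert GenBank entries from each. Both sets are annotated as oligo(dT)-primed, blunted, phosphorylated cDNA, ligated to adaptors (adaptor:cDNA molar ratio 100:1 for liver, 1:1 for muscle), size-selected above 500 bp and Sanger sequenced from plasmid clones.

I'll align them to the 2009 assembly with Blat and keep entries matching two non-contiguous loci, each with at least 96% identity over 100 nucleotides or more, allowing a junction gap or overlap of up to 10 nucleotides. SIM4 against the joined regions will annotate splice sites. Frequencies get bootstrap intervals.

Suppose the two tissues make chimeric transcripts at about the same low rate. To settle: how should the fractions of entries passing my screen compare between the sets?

The screen counts any insert made of two well-aligned pieces from different loci, whether they were joined in the pig or in the ligation tube. Blunt, phosphorylated cDNAs can ligate to each other, and the adaptor excess is what normally prevents this.

At 100:1, a liver cDNA end nearly always meets an adaptor first. At 1:1, the muscle reaction has only one adaptor for every two cDNA ends, so other cDNAs compete strongly and many unrelated molecules will be joined. Selection above 500 bp retains those products. Each half will align at high identity with essentially no gap at the junction, which is exactly what the screen accepts. Assembly errors affect both sets similarly, and bootstrap intervals describe only sampling noise, so the library difference could look highly significant.

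SIM4 annotation removes nothing by itself, but it will help diagnose the problem. Ligation junctions should mostly fall within exons or at transcript ends, lack canonical splice signals, and sometimes show an internal poly(A) tract or a reversed partner. A biological comparison would require junctions at exon boundaries with support from independent clones, or preferably libraries made with the same adaptor excess.

The size of the gap cannot be calculated from these ratios alone, but its direction is clear. Despite equal true rates, muscle should show a substantially higher passing fraction than liver, with the excess made during cloning.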